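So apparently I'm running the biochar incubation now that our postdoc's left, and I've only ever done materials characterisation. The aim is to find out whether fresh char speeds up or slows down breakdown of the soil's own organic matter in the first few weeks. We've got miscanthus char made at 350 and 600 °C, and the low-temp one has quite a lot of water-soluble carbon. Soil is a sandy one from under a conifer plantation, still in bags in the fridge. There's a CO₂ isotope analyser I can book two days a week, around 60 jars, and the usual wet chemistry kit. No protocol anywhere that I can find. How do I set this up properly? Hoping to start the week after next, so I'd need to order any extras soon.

Use the natural ¹³C difference: miscanthus is about −12‰ and conifer soil about −27‰, so you can separate their CO₂.

1. Order airtight lids with septa, gas bags or vials to suit the analyser, CO₂-free air and isotope reference gas. Send soil and both chars for total C and δ¹³C.
2. Sieve the soil to 2 mm now and preincubate for 7 to 10 days at 20 °C and 50% water-holding capacity.
3. Mix 1% char into 50 g dry-equivalent soil per 500 mL jar, mixing controls identically and matching moisture.
4. Run six replicates of soil alone, each char, and each water-washed char, which tests the soluble carbon's role. Add three empty jars and three per char in inoculated, carbon-free sand, leaving spares for pH.
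5. Measure on days 1, 3, 8, 10, 15, 22 and 29. Flush, then seal for a timed period, piloted on spares to suit the analyser's range.

The char fraction of CO₂ is (δmixture − δcontrol)/(δchar − δcontrol), using respired CO₂ from the sand jars for δchar where measurable. Subtract char CO₂ from the total, then compare the remainder with the control. More suggests faster breakdown.

Less is ambiguous early on: microbes may respire the 350 °C char's soluble carbon while still digesting soil organic matter for nitrogen. To check, order ¹⁵NH₄Cl, book ¹⁵N analysis and measure gross N mineralisation by 24-hour pool dilution in parallel pots on day 1. If it rises while soil-derived CO₂ falls, don't conclude that breakdown slowed.

Check both chars for carbonate with acid, since it releases CO₂ in acidic soil and can skew the early split. If present, measure its δ¹³C too.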